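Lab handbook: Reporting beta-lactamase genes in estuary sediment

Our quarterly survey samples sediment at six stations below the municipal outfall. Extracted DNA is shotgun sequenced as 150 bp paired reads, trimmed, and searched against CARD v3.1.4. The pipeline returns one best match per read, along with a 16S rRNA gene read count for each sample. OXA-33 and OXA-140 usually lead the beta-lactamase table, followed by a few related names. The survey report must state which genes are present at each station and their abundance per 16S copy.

The usual approach is to report every name in the table as a gene, but this can split one gene into several, inflating richness and dividing its abundance. In CARD v3.1.4, OXA-33 (768 bp) and OXA-140 (705 bp) are shortened duplicates of OXA-4 (831 bp). Relabeling them OXA-1, the family's familiar member, discards the evidence pointing to OXA-4.

1. Align the leading references against their whole family, comparing length as well as identity. Merge each entry wholly contained in a longer allele with that allele. This step matters most, because the right candidate may have received few top hits. If several alleles contain the entry, keep them all.
2. Repeat the search with tied best hits retained, and calculate the fraction of reads that tie. A perfect match identifies an allele only if it covers a distinguishing position.
3. Assemble each sample, predict genes, and compare them with full-length references. Check reference coverage and runner-up hits, since partial entries also match perfectly. Name OXA-4 only if the complete gene distinguishes it, because the database alignment supplies only a candidate.
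4. Map reads back as nucleotides. Look for even coverage and agreement at distinguishing positions, since assembly can conceal a minority allele. Keep variants with independently supported differences separate.
5. Count each read once against the complete gene, which reunites the divided signal. Copies per 16S equal (gene reads / gene length) / (16S reads / 16S length).
6. Compare length-normalized coverage of the gene and its contig. Similar values support that context, higher contig coverage suggests copies lacking the gene, and higher gene coverage suggests other contexts. Infer hosts cautiously from flanking genes, since sediment bacteria may carry clinically familiar alleles.

Report the family, supported allele, and merged labels. If assembly fails, write "OXA-1 family, probably OXA-4, detected through partial entries OXA-33 and OXA-140." Repeat step 1 whenever the database release changes.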